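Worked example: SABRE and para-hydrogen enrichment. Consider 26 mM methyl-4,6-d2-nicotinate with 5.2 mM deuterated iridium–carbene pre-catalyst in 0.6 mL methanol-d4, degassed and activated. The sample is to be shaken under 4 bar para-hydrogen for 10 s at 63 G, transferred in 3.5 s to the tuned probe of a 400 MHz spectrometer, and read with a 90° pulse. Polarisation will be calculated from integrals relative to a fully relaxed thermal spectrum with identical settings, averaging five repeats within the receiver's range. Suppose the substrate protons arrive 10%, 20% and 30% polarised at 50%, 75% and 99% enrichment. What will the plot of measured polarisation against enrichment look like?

Let's start with what arrives. Polarisation scales with para-hydrogen excess over 25%, so our three values lie on a straight line. Will the probe report them faithfully?

Thermal polarisation at 400 MHz is about 0.003%. At 30%, each 26 mM proton site therefore acts like roughly 240 M thermal protons, twice neat water. We should expect radiation damping on a timescale of roughly tens of milliseconds or less.

If damping acted only after a perfect 90° pulse, we would get broad lines with largely intact total area, because area reflects the initial signal. But SABRE near 63 G typically leaves these protons inverted. In a tuned coil, that magnetisation can amplify noise and tip itself within a few tenths of a second, comparable to the settling time before our pulse. The strongest samples lose magnetisation soonest, while the thermal reference is unaffected. Staying within receiver range does not prevent this.

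So we should expect a plot that bends below the true line, flattening or becoming erratic at high enrichment, with broad, distorted peaks and the 30% point most underestimated. The exact shortfall depends on the probe and timing. To recover linearity, we can detune the probe for both measurements or use much less substrate.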